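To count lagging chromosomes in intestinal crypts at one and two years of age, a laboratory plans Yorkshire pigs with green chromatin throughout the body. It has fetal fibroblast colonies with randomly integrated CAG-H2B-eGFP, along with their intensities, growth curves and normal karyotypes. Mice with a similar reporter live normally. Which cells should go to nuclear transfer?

Start from what generates each measurement. Intensity reflects the amount of tagged histone. Growth and karyotype reflect how a fibroblast copes with it briefly, and mouse survival reflects mouse tolerance. None depends on the condition of a pig's axons. All can therefore look excellent although CAG-H2B-eGFP pigs go on to lameness, tremor and ataxia at three to five months.

Overexpression is the leading explanation, though integration effects have not been excluded. Since counting chromosomes requires only that they be visible, surplus brightness adds risk for little gain. An endogenous promoter giving roughly half the signal is ample.

So make new cells. Cut the ACTB 3′ untranslated region with Cas9 and supply a circular IRES-H2B-eGFP donor with arms of about 1 kb. Include no promoter, extra polyadenylation signal, drug marker or intact guide target. Sort around day four, grow colonies, and confirm both junctions and one wild-type allele. Choose by uniformity of nuclear signal.

Such heterozygotes can stay healthy and breed. Because the injury appears late, delay expansion until founders and offspring walk normally well beyond five months.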